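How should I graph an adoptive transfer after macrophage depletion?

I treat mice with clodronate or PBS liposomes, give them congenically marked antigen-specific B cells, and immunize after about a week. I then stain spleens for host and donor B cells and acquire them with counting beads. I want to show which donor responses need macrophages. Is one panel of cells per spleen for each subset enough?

Those panels could mislead you. Clodronate can remove much of the splenic B cell pool, and the deficit can persist twelve days after dosing. General loss then resembles failed priming of every subset.

Give total B cells their own panel, keeping CD19-low, CD138-positive plasmablasts in the gate. If that total drops, make your main graph 100 × donor subset events ÷ total B cell events from the same spleen. Use host B cells underneath if donors are abundant. Analyse the logarithms, blocking by experiment, and call a defect selective only if the subset also loses share among donor cells.

The evidence here is slim and varies between labs, so check with unimmunized recipients of both liposomes. Matching donor frequencies justify normalizing. If donor counts match despite host losses, stay with counts, because the ratio would inflate your treated response. If both differ, divide responding counts by each treatment's average unimmunized donor count.

Your original graphs are fine if cellularity is unchanged or you only care about total output.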